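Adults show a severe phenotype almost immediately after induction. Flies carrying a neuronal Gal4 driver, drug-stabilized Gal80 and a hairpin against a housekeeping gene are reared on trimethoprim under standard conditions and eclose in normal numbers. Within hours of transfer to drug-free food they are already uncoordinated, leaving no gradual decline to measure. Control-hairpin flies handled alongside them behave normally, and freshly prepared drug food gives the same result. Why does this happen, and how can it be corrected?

The knockdown most likely began during development. At 25°C, drug-stabilized Gal80 can leave a strong driver such as nSyb-Gal4 partly active even in feeding larvae, and pupae take in no trimethoprim for the four to five days before eclosion. A few hours is generally too short for drug clearance, hairpin expression and protein loss, and normal eclosion only shows that the flies survived.

Rear on 1 mM trimethoprim at 18°C, allowing about three weeks, then move newly eclosed adults to plain food at 25°C. Cooling probably lowers Gal4 output to a level Gal80 can contain, but drivers vary, so pilot yours.

If the problem persists, score the hairpin's cellular phenotype in feeding larvae, late pupae and newly eclosed adults. A UAS reporter and target mRNA help, but can miss leak. Onset in pupae suggests the feeding gap, while defects in larvae indicate a constant leak.

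- For the feeding gap, add tub-Gal80ts and rear at 18°C, then shift adults to 29°C without drug. Shift the controls too, since heat speeds aging.
- To keep your current stocks, try a higher larval dose, then hold adults on about 1 mM drug at 18°C for five to seven days before withdrawal. Target levels may recover, but developmental damage may persist.
- For a constant leak, add a second Gal80 copy or use a weaker driver.

Confirm normal day 1 climbing and minimal cellular defects. If the decline is still too steep from a clean baseline, use a weaker hairpin or titrate induction with GeneSwitch, which can also leak.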